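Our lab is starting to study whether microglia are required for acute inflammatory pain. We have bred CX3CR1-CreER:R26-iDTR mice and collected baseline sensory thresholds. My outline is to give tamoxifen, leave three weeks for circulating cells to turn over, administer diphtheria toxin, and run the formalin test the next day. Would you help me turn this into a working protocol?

The main change is to give formalin and measure behaviour on day 3, counting the last toxin dose as day 0. Your interval spares monocytes and skin macrophages, but pain-promoting macrophages in dorsal root ganglia still die. Next-day testing could therefore exaggerate the role of microglia. By day 3, ganglion counts have rebounded while the cord remains largely depleted.

1. Give four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart. At least three weeks later, give two toxin doses of 50 µg/kg, also 48 hours apart.
2. Pilot the timing, since it rests on little evidence. Sample about six mice per point, before toxin and on days 2, 3 and 4.
3. Count Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Divide by control densities, and choose the earliest day with peripheral ratios near one and a low spinal ratio.
4. Repeat those stains in the tested mice. An isolated drop in formalin's second phase can also follow macrophage loss.

Bear in mind that returning macrophages may function abnormally and that brain microglia are removed too.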